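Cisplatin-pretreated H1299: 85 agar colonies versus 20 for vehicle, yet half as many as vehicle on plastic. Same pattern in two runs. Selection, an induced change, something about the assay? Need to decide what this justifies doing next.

My best bet is that cisplatin left a population that is less clonogenic overall but enriched for anchorage-independent growth. Assuming equal viable inputs, that is about fourfold in agar and eightfold relative to plastic. It justifies a focused follow-up, but cannot yet separate selection from induction.

1. Check the colonies first. Cisplatin leaves enlarged cells and sticky debris, so giant cells or clumps could pass a size cutoff. Strain through 40 µm mesh, photograph on day 1, and count blind, confirming with a nuclear stain that colonies are multicellular.
2. In that same third run, match confluence at harvest and plate agar and plastic from one suspension. Seed agar at 2,500, 5,000 and 10,000 cells per six-well. Add vehicle cells mixed with lethally irradiated ones, since arrested survivors can act as feeders. If you dosed in reduced serum, also plate untreated cells kept in full serum, since days in low serum may depress the vehicle count and inflate the gain.
3. Replate after roughly one and three weeks without drug, alongside passage-matched controls. A fading advantage suggests a reversible state, while persistence suggests selection or a stable induced change.
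4. If it holds, treat several fresh single-cell clones. Gains within most clones favor induction, while high baseline agar growth that tracks cisplatin survival favors selection. Barcoding is the more rigorous fallback.

Start the washout flasks now and freeze cells at each stage. I would hold off on sequencing or animal work until the effect survives the first two steps.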